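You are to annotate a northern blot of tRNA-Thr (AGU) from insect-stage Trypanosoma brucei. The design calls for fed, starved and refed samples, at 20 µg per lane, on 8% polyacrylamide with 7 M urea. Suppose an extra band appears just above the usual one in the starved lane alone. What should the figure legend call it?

How does the band arise? Starvation removes the CCA tail, and the product runs above intact tRNA-Thr despite being three nucleotides shorter.

Why is it slower? Tail loss itself is the front-runner, conceivably through different folding in urea, while an adduct or changed end chemistry is less likely.

How should you settle the label? Position and timing cannot identify it, so try testing the ends. Deacylate, then compare lanes with and without adapter ligation, using a splint requiring complete CCA. The band that shifts carries the tail. Label the upper band tailless unless that check contradicts you.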